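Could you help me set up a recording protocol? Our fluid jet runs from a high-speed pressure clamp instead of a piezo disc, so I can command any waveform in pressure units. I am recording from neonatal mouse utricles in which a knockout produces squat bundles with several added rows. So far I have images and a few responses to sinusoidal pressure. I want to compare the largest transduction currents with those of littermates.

Use your clamp's ability to hold a steady pressure. Whatever powers the jet, larger oscillations can pull an abnormal bundle apart while some channels remain unrecruited, so a simple pressure series may understate the knockout's current.

1. Command five cycles at 50 Hz, a 100 ms step deflecting the bundle toward its tall edge, and five identical cycles. Confirm that the jet follows these trial settings.
2. Use practice cells to find damaging pressures and decide whether to maintain the step through the second burst. If you do, check that channels still close on the reverse stroke. Treat both genotypes alike.
3. Fix the oscillation where current plateaus, or lower if safety requires. Increase only the step, from roughly a quarter of peak pressure, until the second response stops rising. Keep the rows together.
4. Calculate second-burst over first-burst peak-to-peak current. Values above one suggest that oscillation alone missed some.

Report both currents and their ratio, and compare the largest reproducible responses, treating unsaturated ones as lower bounds. The evidence is sparse and cochlear, so verify that omitting the step removes the gain.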